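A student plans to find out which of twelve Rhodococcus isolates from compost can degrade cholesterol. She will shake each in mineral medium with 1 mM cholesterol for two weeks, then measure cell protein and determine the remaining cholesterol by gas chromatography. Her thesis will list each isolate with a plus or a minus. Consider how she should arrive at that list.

All twelve actinobacteria will meet a barely soluble steroid in just one form.

**1. Would unchanged cholesterol justify a minus?**

No. Some aerobic actinobacteria metabolize it only with a carrier. One strain needs tyloxapol, another needs methyl-β-cyclodextrin, and others accept either or need neither.

**2. What should she do with inactive isolates?**

She should retest them separately with 0.5–1.5% methyl-β-cyclodextrin and 0.05–0.5% tyloxapol, lowering these starting doses if growth on a known substrate suffers. Each condition needs duplicates, matching uninoculated and steroid-free controls, and extraction of the whole culture. Isolates that remain inactive get an additional organic substrate, with each carrier and with neither. Removal there counts as metabolism, but does not demonstrate growth on cholesterol.

**3. Why do carriers help, and does the reason affect her plan?**

They probably make cholesterol more available, although that is unproven. A carrier might also inhibit one strain or shield another from free steroid. Why strains differ is unsettled, and trying both carriers helps either way. She should reserve the minus, meaning "not detected," for isolates that fail every condition.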